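A fat droplet in yeast offers only so much surface. Anchoring one pathway enzyme there can raise output, yet anchoring two helpful enzymes can yield less than the better one alone, probably through crowding. A protein's performance at a site can thus depend on what else is trying to settle there.

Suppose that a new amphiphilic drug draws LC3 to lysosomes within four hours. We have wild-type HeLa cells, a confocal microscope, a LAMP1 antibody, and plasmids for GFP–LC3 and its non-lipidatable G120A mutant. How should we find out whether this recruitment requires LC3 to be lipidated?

Any reporter added to these cells joins a resident protein bound for the same place. Where room is short, the less favoured arrival can look incapable. Here the lysosome corresponds to the droplet, and native lipidated LC3 might exclude G120A, suggesting a requirement that does not exist.

With some stimuli, G120A stays diffuse in wild-type HeLa cells yet forms puncta in ATG5 knockouts. Competition is an untested explanation, and this drug may differ, so test both reporters where no LC3 can be lipidated. Confirm that the knockout lacks lipidated LC3-II even after chloroquine. Express each reporter separately in knockout and parental cells, give vehicle, drug or two hours of starvation, and subtract each combination's vehicle count. Only normal GFP–LC3 in parental cells should respond to starvation. If the drug brings both reporters to lysosomes in knockouts, lipidation is dispensable.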